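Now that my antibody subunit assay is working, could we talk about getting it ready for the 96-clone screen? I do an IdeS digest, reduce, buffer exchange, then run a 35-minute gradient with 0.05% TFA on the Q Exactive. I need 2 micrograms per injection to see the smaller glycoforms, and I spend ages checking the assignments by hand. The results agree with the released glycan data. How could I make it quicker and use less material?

The biggest gains should come from a shorter gradient and dropping TFA. I would make these changes in order:

1. Replace TFA entirely with 0.1% formic acid to reduce suppression and +114 Da adducts, which split the signal and mimic glycoforms. If peaks broaden too much, try 0.05 to 0.1% difluoroacetic acid (adducts at +96 Da). If adducts remain or you need TFA, try all-ion fragmentation at minimum energy, which can strip them even when in-source CID fails. The benefit may vary, so compare it on and off, checking for glycan loss.
2. Run roughly 25 to 40% acetonitrile over 6 to 8 minutes at 70 to 80 °C, column permitting. You only need Fc/2 separated from the other subunits, so aim for a 12 minute cycle, or about 19 hours per plate.
3. Test 1, 0.5 and 0.25 micrograms. If you use a 2.1 mm column, moving to 1 mm offers up to fourfold more sensitivity.
4. Replace buffer exchange with online desalting, diverting the first two minutes to waste. Digest and reduce in one plate. If you only need Fc glycans, try omitting reduction, since IdeS already releases Fc/2.
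5. Batch deconvolute against a fixed mass list, including lysine variants. Review only samples with weak signal, mass errors or unexpected peaks.

Before the screen, compare old and new methods on six varied samples, checking the minor glycoforms against your released glycan results. Then run a reference every twelve injections, followed by a blank to check carryover. If the clones arrive as supernatants, add plate-based Protein A capture and normalise concentrations, so that low producers don't appear to lack minor glycoforms.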